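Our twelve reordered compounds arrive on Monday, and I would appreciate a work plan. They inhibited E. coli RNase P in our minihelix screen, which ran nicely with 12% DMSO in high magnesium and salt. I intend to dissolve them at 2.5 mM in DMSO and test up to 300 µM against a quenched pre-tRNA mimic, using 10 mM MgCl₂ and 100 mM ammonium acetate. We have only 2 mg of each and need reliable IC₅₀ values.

Leave the powders dry until you have tested the solvent. Your plan carries 12% DMSO into a reaction that it will probably inhibit strongly. The same holoenzyme can handle 30% with a minihelix at high ionic strength and no more than about 2% with a mimic in a buffer like yours. Some RNase P assays suffer even at 1%. These limits have a narrow evidence base, so let your own measurement decide.

1. Before Monday, set up compound-free mimic reactions in the follow-up buffer with 0, 0.5, 1, 2, 5, 10 and 12% DMSO. Express each initial rate as a fraction of the rate at zero. Only levels giving approximately one are acceptable. This is the step that matters most.
2. Work out your demand from solvent percentage = 100 × top dose / stock concentration. Delivering 300 µM takes a 15 mM stock at 2%, or a 30 mM stock at 1%. Should 12% prove harmless, proceed as you intended.
3. If DMSO is limiting and those stronger stocks are impractical, dissolve a little fresh solid in PEG 200. A 3 mM stock gives your top dose at 10% PEG, a level that can support curves with this kind of substrate. Make sure the compounds stay dissolved in buffer, and repeat the first step with PEG.
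4. Find the linear phase in the solvent you select, and collect the curves within it. Match solvent across doses and add wells with none. Dividing by vehicle alone would erase the evidence of a solvent problem.
5. Resolve representative reactions on a denaturing gel to establish that reduced fluorescence really means reduced cleavage.
6. For the survivors, measure binding to the enzyme and dose-dependent substrate displacement, and test for binding to the mimic alone.

Do not discard a compound just because its potency differs from the screen. Changing substrate, buffer and solvent can shift an IC₅₀ by roughly an order of magnitude either way.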